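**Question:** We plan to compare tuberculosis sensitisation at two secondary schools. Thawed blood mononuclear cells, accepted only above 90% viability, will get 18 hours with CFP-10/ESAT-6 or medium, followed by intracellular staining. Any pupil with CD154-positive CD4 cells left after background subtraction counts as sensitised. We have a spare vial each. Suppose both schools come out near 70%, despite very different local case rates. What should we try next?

**Best answer:** Most people would blame the thaw, but your viability cutoff makes that unlikely.

I would look at how a remainder becomes a diagnosis. Whenever a marker is common in unstimulated cells, subtraction removes its average level but leaves the counting noise, plus any non-specific activation from stimulation. People with no response can then score above zero.

CD154 can have just such a background overnight. It can appear in half or more of people negative by interferon-gamma release assay (IGRA), and fail to rise clearly when they convert. Both schools would then read too high, hiding a real difference. The signal's cause is unknown, and some could be real IFN-γ-independent recognition. Labs' results are mixed, so test this in your own hands.

Since CD154 alone can greatly overcount sensitisation, spend the spare vials on a panel that adds IFN-γ, TNF and IL-2. Count CD4 cells making any of the three, and report CD154-only cells separately. Compare each pupil's stimulated and unstimulated counts using the mixture model MIMOSA. Call a responder only when the false discovery rate is at most 0.01 and the stimulated frequency is at least three times background. Before thawing those vials, run local IGRA-negative and IGRA-positive donors through the identical protocol to see which readout separates them.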